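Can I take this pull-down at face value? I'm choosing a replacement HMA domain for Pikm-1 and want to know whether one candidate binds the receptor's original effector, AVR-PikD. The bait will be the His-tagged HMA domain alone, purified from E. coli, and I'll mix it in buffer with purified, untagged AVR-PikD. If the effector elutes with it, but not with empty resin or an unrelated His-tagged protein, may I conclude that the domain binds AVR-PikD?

Yes, read that result as direct binding and run the pull-down as planned.

The time to distrust an original effector's band is when a whole domain-swapped receptor is precipitated from leaf extract. AVR-PikD associates with Pikm-1 even after the integrated domain is deleted, so a band in that setting need not involve the replacement domain at all. Your tube contains just the isolated domain and the effector. There is no CC or NB-LRR region to associate with and no plant protein to form a bridge, and your two controls cover sticking to the resin or tag. A domain-deleted receptor would add nothing to this binding question.

Use the same amount of effector in each reaction and comparable amounts of the two baits. Wash all samples identically, run input, final wash and eluate side by side, and repeat with fresh protein preparations. If AVR-PikD is reproducibly retained only by the candidate HMA, record that domain as an AVR-PikD binder.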